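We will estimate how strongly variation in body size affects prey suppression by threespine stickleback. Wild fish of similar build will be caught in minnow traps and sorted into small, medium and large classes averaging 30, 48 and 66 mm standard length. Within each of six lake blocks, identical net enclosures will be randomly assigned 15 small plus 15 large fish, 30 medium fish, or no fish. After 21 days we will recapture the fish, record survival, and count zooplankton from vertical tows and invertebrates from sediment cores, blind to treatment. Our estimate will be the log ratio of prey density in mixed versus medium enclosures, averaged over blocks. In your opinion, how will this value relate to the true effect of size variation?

The final log ratio traces back to how much the fish eat, which depends more directly on mass than on length. Sorting matches both treatments at 30 fish and a mean of 48 mm, but in fish of similar build, mass rises roughly with length cubed. A small fish therefore weighs about 0.24 of a medium fish and a large one about 2.6, so mixed enclosures start with roughly 42% more biomass.

Not all of that excess becomes feeding, because larger fish eat less per gram. If intake scales with mass to the power 0.75, demand is roughly 20% higher in mixed enclosures. If medium fish halve prey density relative to fishless enclosures, this alone would give a natural log ratio of roughly -0.14. That could equal or outweigh an effect of dividing prey between size classes.

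The extra feeding will not fall evenly. Large fish tend to take more benthic prey, so the cores should register it most, while the tows could show less or even the opposite. Deaths could also alter demand, but losing about half the small fish would only halve the excess, and recorded survival will reveal such losses. Prey missed by tows or cores should largely cancel in the ratio. The biomass difference does not cancel, since it recurs in every block, and fishless enclosures cannot separate it from size variation.

The estimate will most likely be more negative than the effect of size variation at equal biomass, especially for benthic prey, overstating any added suppression or hiding a reduction. It remains valid for spreading lengths around a fixed mean, with the extra mass counted as part of that effect. To separate the two, weigh fish at stocking and recapture, and use medium fish of about 54 mm to match biomass, or about 52 mm to match estimated demand. A second density of medium fish would show how much suppression biomass alone explains.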